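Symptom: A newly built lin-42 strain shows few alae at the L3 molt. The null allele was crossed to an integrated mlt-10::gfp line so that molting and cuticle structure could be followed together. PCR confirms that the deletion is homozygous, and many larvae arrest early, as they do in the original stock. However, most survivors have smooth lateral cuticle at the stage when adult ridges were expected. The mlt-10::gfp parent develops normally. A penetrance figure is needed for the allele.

The likely cause is the reporter. Integrated mlt-10::gfp can remove precocious alae from most lin-42 null animals, so this strain may badly understate the allele's penetrance. The normal reporter parent does not rule this out, since it never makes early alae. Multicopy promoters might soak up a factor needed for alae synthesis, but that idea is untested.

1. Recover the mutant stock that has no reporter and grow it alongside the new strain. This is the essential control, and DIC shows its alae without fluorescence.

2. Hatch eggs of both strains onto food at low density, because starvation suppresses lin-42 phenotypes too. Expect about three quarters to arrest young, and plate more than four times the number you will score.

3. Follow a few individuals through their molts to validate your staging. In nulls that keep growing, vulval invagination marks the L3 molt.

4. Record each animal's alae as absent, partial or complete. About 20 per strain will reveal a large loss. Allow about 100 to estimate a fraction near 50% within ten percentage points.

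5. Compare the strains by Fisher's exact test, first as any alae versus none, then as complete alae versus all others.

6. If they differ, take the penetrance from the unmarked stock. If you still need a hypodermal label, try elt-5::his-24::mCherry, which seems largely to spare the phenotype, and repeat the comparison. Do not substitute scm::gfp, which leaves almost no precocious alae even though the seam count remains 16 per side.

7. Recheck without the reporter any suppression or rescue that you have credited to a gene. For weak rescue by a multicopy transgene, include a promoter-only array.

This effect is documented for one null allele and for alae only. For other mutants, other phenotypes or single-copy insertions, run the comparison before concluding anything.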